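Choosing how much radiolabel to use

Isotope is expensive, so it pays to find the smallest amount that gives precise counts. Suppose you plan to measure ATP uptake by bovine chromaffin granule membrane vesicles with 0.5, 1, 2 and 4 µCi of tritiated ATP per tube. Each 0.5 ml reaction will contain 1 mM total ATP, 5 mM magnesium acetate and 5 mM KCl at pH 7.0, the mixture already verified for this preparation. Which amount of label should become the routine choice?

Use the same KCl concentration in every tube. Chloride needs retuning in these vesicles when total ATP changes substantially at fixed total magnesium, because the optimum moves from about 5 mM chloride at 1 mM ATP toward 20 mM at 8 mM. Here every reaction contains 1 mM total ATP. Only the labeled fraction differs, so free magnesium also stays essentially constant and the optimum stays where it is.

1. Prepare one master mix. Include 0.5 mM creatine phosphate and 10 units of creatine kinase per reaction to regenerate ATP. As in any assay of this transport, leave out phosphoenolpyruvate, sulfate and phosphate, which inhibit it.

2. Dispense each amount of tracer in triplicate. If the stock contains ethanol, evaporate it or equalize it across tubes.

3. Prepare matched blanks containing 1 µM concanamycin B to block the V-ATPase. Each tracer level needs its own blanks, because background counts rise with added radioactivity.

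4. Start the reactions with equal amounts of vesicle protein. Incubate all tubes at the same temperature for the same time, within the linear phase of uptake.

5. Collect the vesicles on filters, wash them quickly with cold buffer and count them. Also count a known volume of each reaction mixture to obtain its specific activity in counts per minute per nanomole of ATP.

6. Subtract the blank counts, then divide by specific activity, incubation time and protein mass. Net counts should rise in proportion to the label added, while the calculated uptake rate should agree across tracer levels.

7. Assess counting precision. For a sample and blank counted for equal times, the standard deviation of the net count is the square root of the sum of their counts.

Adopt the smallest amount of label that meets your precision requirement, and keep KCl at 5 mM throughout.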